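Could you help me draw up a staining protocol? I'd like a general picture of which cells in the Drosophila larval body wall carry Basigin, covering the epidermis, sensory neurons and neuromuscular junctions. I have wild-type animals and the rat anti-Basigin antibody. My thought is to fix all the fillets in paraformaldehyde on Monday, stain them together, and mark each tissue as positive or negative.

Keep half of Monday's fillets out of the fixative until they have had the primary. With this antibody, a fixed-first epidermis can look negative right beside stained neurons and junctions, and your table would record an absence that the stain cannot support.

For the epidermis, incubate freshly opened larvae in antibody diluted 1:100 for 15 minutes at room temperature, using no detergent. Wash in PBS three times, at 3-minute intervals, and move straight into 4% paraformaldehyde for 18 minutes. Then permeabilize and apply counterstains and secondaries. Tween-20 is workable, with 0.3% as an initial guess. Look for signal at cell borders.

For neurons and junctions, fix the other half first as you intended, since that works for them. Give each half a no-primary control.

The live stain shows only surface protein, and its specificity isn't established, although GFP traps look similar. You can check it by knocking down Basigin in the epidermis. Fill in the epidermal entry from the live set and the other two from the fixed-first set.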